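Native mass spectrometry can follow enzymes as they build iron-sulfur clusters, provided the reaction runs in a sprayable buffer. The customary ammonium acetate gives clean spectra but slows assembly, possibly by competing for iron or an enzyme site.

Similarly, concentrated ammonium sulfate preserves the protein PAI-1 but also suppresses its inactivation by copper, possibly by stabilising it generally. The protein then looks resistant. In both cases, an abundant helper changes the response being measured.

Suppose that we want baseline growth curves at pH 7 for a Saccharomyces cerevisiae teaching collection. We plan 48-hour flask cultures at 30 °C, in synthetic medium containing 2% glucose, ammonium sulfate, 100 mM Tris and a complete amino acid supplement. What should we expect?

Match the parts:

- **Abundant helper:** acetate, ammonium sulfate, and here Tris.
- **Response:** assembly, inactivation, and here growth.
- **False verdict:** slow enzymes, resistant protein, and here sluggish strains.

Expect growth to read low. This much Tris slows yeast, for unknown reasons, and still lets pH fall to about 4.

Simply swapping buffers is unreliable, since about 35 mM citrate-phosphate causes a long lag at pH 7. Replacing all the ammonium with urea can also slow growth, and drives pH upward. Instead, use 2.5 g/L each of ammonium sulfate and urea, whose effects on pH largely cancel. Add just 16.5 mM Na₂HPO₄ and 1.8 mM citric acid, then filter-sterilize. Expect normal growth and a fall of 0.3–0.5 units.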